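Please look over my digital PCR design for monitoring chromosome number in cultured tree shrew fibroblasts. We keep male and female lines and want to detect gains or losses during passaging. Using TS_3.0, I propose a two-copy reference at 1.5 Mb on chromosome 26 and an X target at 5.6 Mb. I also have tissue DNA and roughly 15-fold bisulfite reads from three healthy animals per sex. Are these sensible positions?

Replace both. The TS_3.0 X has a block at about 4.54–6.14 Mb that is present in males and absent from females, and the first 3.1 Mb of chromosome 26 appears to act the same way. An assay specific to your X target would make a normal female line seem to have lost both X chromosomes. Your reference could also be blank in females, leaving nothing to divide by.

You may wonder how this arises in an assembly with no Y listed. Misassembled Y sequence is the probable cause, as inferred from the male-only reads. You need not settle the cause to reject these positions, because a reference must have the same copy number in both sexes and an X target must exist in females.

Select their successors this way.

1. Use the reads from the healthy animals, so that changes acquired in culture cannot confuse the assignment.
2. Measure depth in windows spanning several possible loci. Include sites with zero coverage, and switch off any requirement for reads in both sexes. Whole-chromosome figures will look reassuring even when a block is misplaced.
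3. Divide every window by that animal's autosomal depth. Then calculate R, the female mean divided by the male mean.
4. Take X targets from regions with R near two, and references from autosomal regions with R near one. An X-labelled region near one may be pseudoautosomal, so pass over it.
5. Regard R below about 0.3 as candidate Y. This figure works for scaffolds in ordinary genome sequencing and is only a first setting for your bisulfite windows. True Y can exceed it when X or repeat reads mismap.
6. Confirm candidate Y by male-specific PCR on the tissue DNA, taking care that the primers do not also amplify an X relative.

Exclude the misplaced blocks, run the new assays on normal tissue DNA, and adopt a pair that gives an X-to-reference ratio of one in females and one half in males.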